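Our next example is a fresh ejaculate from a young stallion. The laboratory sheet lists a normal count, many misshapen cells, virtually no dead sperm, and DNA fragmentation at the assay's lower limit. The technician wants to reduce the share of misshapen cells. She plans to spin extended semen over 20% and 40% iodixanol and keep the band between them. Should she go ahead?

A hasty verdict would condemn her band as full of damaged sperm. That problem arises when semen contains many dead or DNA-fragmented cells, because they also float on 40%. You then load the semen at 30% (1.163 g/ml), between 40% and 20%, and collect the 20%/30% interface. But look at her sheet. This horse has almost none of those cells, so the extra layer has nothing to remove. Many misshapen sperm will stay above her 20% layer. She should spin as planned, collect the 20%/40% band and check its morphology.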